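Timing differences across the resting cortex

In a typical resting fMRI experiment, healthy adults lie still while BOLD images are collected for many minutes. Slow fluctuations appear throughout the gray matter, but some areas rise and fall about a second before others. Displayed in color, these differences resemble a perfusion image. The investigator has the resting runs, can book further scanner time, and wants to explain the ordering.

Read such differences primarily as faster or slower local hemodynamic responses. Blood travel is an unlikely full explanation, because arterial arrival differs by only about half a second, while response timing varies by seconds. Regions triggered together can thus imitate a moving wave. Primary cortex tends to be early, and association and watershed cortex late, plausibly because their small vessels are sparser.

Laboratories have reached mixed results, so test this reading in your own data.

1. Filter to 0.01–0.1 Hz and upsample to about 0.2 seconds.
2. Assign each voxel the τ within ±6 seconds that maximizes corr[voxel(t+τ), reference(t)], using the gray matter mean as reference.
3. Retain peaks above about 0.3, checking this threshold against an autocorrelation-adjusted null for your scan length. Chance matches create false paths.
4. If possible, supply a synchronous trigger, which is the most direct test. Show a wide-field reversing checkerboard, 6 seconds on and 24 off, and map lags against the activated region's mean.
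5. With extensive resting data, extract networks by spatial and then temporal independent component analysis. Map lags against each network's own time course. Small networks may span too little lag to help.
6. Center the maps, correlate each with the global map over shared voxels, and test the Fisher-transformed correlations across runs or participants. Aligning network offsets to the global map can inflate composite agreement.

Agreement shows that the pattern needs no traveling trigger. Because network signals carry similar delays, global signal regression cannot be expected to remove it, even with voxelwise shifts. Before inferring neural propagation, correct for regional response timing, approximated by the global map.

Direct evidence is limited to healthy visual cortex and smoothed data. Arrival and response probably covary, transport matters in veins and arterial disease, and the global signal may be partly neural. Report lags as "most likely reflecting regional differences in hemodynamic response timing."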